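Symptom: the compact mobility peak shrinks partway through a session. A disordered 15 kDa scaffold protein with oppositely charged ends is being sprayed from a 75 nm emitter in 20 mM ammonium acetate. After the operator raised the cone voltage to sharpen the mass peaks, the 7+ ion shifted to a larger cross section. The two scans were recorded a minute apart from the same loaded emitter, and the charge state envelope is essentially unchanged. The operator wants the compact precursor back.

A hasty diagnosis would blame the buffer and waste sample on another exchange. Buffer does matter when ionic strength rises around a disordered chain compacted by opposite charges. Added salt, including ammonium acetate, screens their attraction and shifts the ions towards higher charge and extended shapes.

Here, both scans came from the same dilute solution a minute apart, so the screening did not change. The steady charge envelope agrees with that. The ordinary explanation applies: the higher cone voltage heated the ions through collisions and unfolded them after they had formed.

To fix the problem, keep the buffer and emitter, and follow these steps.

1. Return the cone voltage to its earlier value and confirm that the compact 7+ peak recovers.
2. Lower the voltage in small steps until the mobility profile stops changing, while retaining usable signal.
3. Accept somewhat broader mass peaks, and hold those settings for every sample you compare.
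4. Isolate the compact precursor and apply any deliberate activation in the collision cell.

If the peak does not recover, check whether other source or transfer voltages were also raised.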